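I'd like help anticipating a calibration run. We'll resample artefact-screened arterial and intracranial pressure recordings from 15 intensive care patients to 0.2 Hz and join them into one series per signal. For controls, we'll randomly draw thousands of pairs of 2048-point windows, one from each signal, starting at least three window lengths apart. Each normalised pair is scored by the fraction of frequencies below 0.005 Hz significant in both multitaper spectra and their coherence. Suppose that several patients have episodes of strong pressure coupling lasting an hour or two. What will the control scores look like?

Your windows last about 2.8 hours, so three window lengths puts their starts at least 8.5 hours apart, with a gap of at least 5.7 hours. A coupling episode of one or two hours cannot span both. Unless one recording dominates, most pairs will also come from different patients.

Could a signal still resemble itself that much later? Slow waves lasting minutes would have to keep a stable rhythm over dozens of cycles or more, whereas they normally drift within a few. Daily rhythms persist, but fall below the window's frequency resolution and affect mainly the lowest bins. Steps at the joins between patients could also create shared low-frequency structure, but both windows would need a step at a similar position, which should be rare with long recordings.

There are about 51 bins below 0.005 Hz, so scores move in steps of roughly 2%. Each counted bin must pass both spectral tests and the coherence test. Expect most control scores to be zero, with a thin tail of a few percent and occasional higher values because neighbouring bins pass together. The coupling episodes should not appreciably raise that distribution, so it should give you a reasonable estimate of chance hits.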